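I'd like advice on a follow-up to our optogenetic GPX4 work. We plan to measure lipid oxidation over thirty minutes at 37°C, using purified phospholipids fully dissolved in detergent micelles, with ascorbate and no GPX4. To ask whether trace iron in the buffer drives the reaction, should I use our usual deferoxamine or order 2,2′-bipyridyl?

With a fast reaction and an added blocker, I first ask whether anything separates blocker from target, because delayed arrival can masquerade as no effect. That is probably why deferoxamine can protect neighbors yet fail in cells undergoing light-driven GPX4 loss, even after long pretreatment. Accounts from different labs conflict, so in intact cells you would check with permeable bipyridyl at 100 µM.

However, that failure needs a closed membrane around the iron, and your mixture has none. Iron and chelator share the same buffer, so permeability offers no advantage. Use your deferoxamine at 100 µM, add it before the ascorbate, and compare the oxidation rate with vehicle.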